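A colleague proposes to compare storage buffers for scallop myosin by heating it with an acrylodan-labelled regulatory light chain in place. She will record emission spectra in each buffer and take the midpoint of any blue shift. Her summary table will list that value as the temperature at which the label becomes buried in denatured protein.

The measurements are sensible, but the table assumes a mechanism. A regulatory light chain can detach, and detachment does not always shift a dye red. In skeletal myosin, AEDANS on the essential light chain emits about 5 nm bluer once the chain is free. Whether acrylodan on a scallop chain does likewise has to be measured.

She should add a light-chain-only sample for every buffer. After removing unconjugated acrylodan, which can distort the comparison, she should take repeated spectra of that sample and unheated myosin, labelled at the same position and held at the same temperature. She should then heat the isolated chain over the full range.

Where it remains at least as red as the unheated myosin, detachment alone is excluded, and burial or aggregation is a fair reading. Where it is bluer at any temperature, either detachment or burial could contribute. Choosing detachment would take independent data accounting for when the shift occurs and how large it is.

I recommend proceeding with these added samples and heading the column "midpoint of thermal change around the label".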